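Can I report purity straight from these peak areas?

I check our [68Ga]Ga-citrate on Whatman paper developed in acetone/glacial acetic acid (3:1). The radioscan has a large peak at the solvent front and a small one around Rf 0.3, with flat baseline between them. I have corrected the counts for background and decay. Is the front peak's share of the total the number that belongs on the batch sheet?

Dividing front counts by total counts is standard, but it overstates purity if free gallium also reaches the front. That can happen on paper in aqueous acetate, where free gallium may split between Rf 0.2 and 0.95. The remedy there is iTLC-SG, with a second strip in acid-citrate-dextrose for colloid.

Your solvent is acetone/acetic acid, which keeps free gallium near 0.3, clear of the product. Go ahead and report 100 × front counts / total counts. Laboratories' results vary, so confirm that position with your routine generator eluate control.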